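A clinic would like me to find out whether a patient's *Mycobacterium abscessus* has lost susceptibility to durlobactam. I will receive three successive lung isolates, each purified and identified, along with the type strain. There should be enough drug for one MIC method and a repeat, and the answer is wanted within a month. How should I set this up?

A contaminant could mimic resistance, but purified, identified cultures make that unlikely.

What matters more is that I get just one view of these cells. If a resistance reveals itself only under some growth conditions, picking the method by habit could settle the answer before I begin.

Habit would give me broth microdilution, and with this organism and drug it errs towards reassurance. Laboratory strains without PonA1 gain more than sixteenfold in agar MIC while staying within one dilution of their parent in broth. That discrepancy is unexplained, but it means I could tell the clinic nothing had changed when a great deal had.

I will spend the drug on agar dilution. I need 48-well plates of 7H10, with twofold steps from 1 to at least 128 mg/L and drug-free wells. All four cultures go on together, at 15 µL per well and an OD600 of 0.05, for five days at 37 °C. If a later isolate exceeds the first by at least fourfold in both runs, I will report reduced susceptibility, adding that its effect on treatment outcome is unknown.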